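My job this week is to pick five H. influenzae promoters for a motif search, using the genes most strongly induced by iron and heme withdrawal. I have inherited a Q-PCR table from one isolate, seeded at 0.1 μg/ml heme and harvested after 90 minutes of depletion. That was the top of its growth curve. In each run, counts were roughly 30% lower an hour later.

I need to repeat the depletion from a better-fed seed, starting at 2 μg/ml heme, before ranking anything. The later dip suggests that heme was already short at harvest, and RNA can be too erratic for Q-PCR even at peak counts. My top five could simply be noise. Counts cannot tell me how bad it is, so I will compare RNA and transcript yields across independent cultures and plate through 150 minutes. I will choose promoters using the lowest seed concentration that sustains viability and gives reproducible, clear induction.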